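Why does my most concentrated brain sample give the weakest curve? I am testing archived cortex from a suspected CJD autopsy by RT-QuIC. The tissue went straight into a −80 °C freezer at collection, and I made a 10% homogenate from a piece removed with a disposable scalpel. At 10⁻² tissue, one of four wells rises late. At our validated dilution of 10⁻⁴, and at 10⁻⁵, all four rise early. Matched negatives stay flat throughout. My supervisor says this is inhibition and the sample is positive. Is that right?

Yes, your supervisor's reading is the right one.

A solitary well at 10⁻² would mean something different in formalin-fixed, paraffin-embedded brain. That material amplifies even when concentrated, probably because dewaxing removes inhibitors, and in some laboratories its negatives react at 10⁻² or 10⁻³ too. Sectioning can also pass prions between blocks. Such work calls for separate new blades for trimming and sampling, clean recuts of suspect samples, and one dilution selected against dozens of matched negatives.

Your cortex, however, went directly into the freezer. It has met neither dewaxing solvents nor a microtome. It still contains its inhibitors, so a poor reaction that improves on dilution is just what you should expect. Finish the analysis normally.

1. Confirm that the plate's positive and negative controls meet your usual acceptance criteria. Flat negatives argue against spontaneous conversion of the substrate.
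2. Check the dilution labels. A 10% homogenate is already 10⁻¹ tissue, so three further tenfold steps give 10⁻⁴.
3. Apply your established frozen-brain threshold, cutoff time and replicate rule at the validated dilution. Settings developed for paraffin material do not transfer to this sample.
4. Provided those four early curves meet the criteria, report prion seeding activity as detected. The matching response at 10⁻⁵ supports the call.
5. Record the weak response at 10⁻² as consistent with inhibition. Do not average it with the other dilutions or count it against the result.
6. If you also need to know how much activity is present, extend the tenfold series until the wells stop reacting, and leave the inhibited concentrated end out of the endpoint estimate.

Nothing you describe calls for resampling the tissue or validating a new dilution.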